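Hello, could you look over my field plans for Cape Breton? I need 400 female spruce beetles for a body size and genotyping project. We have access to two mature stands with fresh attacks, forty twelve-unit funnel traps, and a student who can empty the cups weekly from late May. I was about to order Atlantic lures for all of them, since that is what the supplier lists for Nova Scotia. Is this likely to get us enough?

Change the order first, because bait may matter more than anything else here. The Atlantic lure contains frontalin, seudenol and spruce terpenes, whereas eastern pheromone production is better reflected by MCOL and seudenol. Those two with terpenes, and no frontalin, can yield around four to ten times the catch. Support is limited to New Brunswick, so confirm it in your stands.

1. Get an emission profile for Cape Breton beetles if you can, and adjust the blend to it.
2. Set ten randomized complete blocks, with traps at least 15 m apart. Compare the Atlantic lure, the eastern blend, and the eastern blend with frontalin added, holding terpenes constant. The third treatment shows whether frontalin itself lowers catch, which remains unsettled.
3. Sort by species and sex, watching for eastern larch beetle. If a cup spills, exclude that week across its block.
4. Analyse trap totals by Poisson regression with lure fixed and block random. Check overdispersion, then run a likelihood ratio test and Tukey contrasts.
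5. Divide 400 by females per trap for the best bait. Expect only about a quarter to be female, so budget for roughly 1,600 spruce beetles.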